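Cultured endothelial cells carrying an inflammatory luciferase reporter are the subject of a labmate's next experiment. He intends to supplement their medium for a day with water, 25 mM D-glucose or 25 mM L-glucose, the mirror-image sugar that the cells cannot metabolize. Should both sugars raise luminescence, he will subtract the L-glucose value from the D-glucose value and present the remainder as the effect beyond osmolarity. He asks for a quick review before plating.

The subtraction is valid only if L-glucose acts purely as dissolved solute. In the worm C. elegans, that assumption fails for a reporter of the insulin-like gene ins-1 in BAG sensory neurons. A day on either glucose at 40 mM lowers it, and equimolar sorbitol does not. Whether endothelial cells also respond nonosmotically to L-glucose is unsettled, but if they do, his calculation would discard a real sugar response as background.

He should add wells with 25 mM sorbitol to the same plate, matching volumes and timing. If his cells consume sorbitol, he should substitute a solute they leave alone. He should then calculate confidence intervals for each glucose against water and against sorbitol.

If only D-glucose acts and L-glucose clearly matches water, his original control is adequate. Similar responses to all three solutes point to osmolarity, which he should confirm with a chemically unrelated solute. If L-glucose stands apart from both water and sorbitol, he should abandon the planned subtraction and use sorbitol as his reference.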